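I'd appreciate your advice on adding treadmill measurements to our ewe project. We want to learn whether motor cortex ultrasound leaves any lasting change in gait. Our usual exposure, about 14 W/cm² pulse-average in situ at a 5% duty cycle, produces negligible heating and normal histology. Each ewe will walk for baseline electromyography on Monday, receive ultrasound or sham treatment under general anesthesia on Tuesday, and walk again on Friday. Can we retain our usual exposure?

Yes, you can retain it. Intensity often has to come down when the beam is on in an awake sheep, which may flinch or shake its head despite a harmless dose. Your ewes receive ultrasound only on Tuesday, while unconscious, so there is no exposure to disturb them on the treadmill. Randomize treatment, give the sham group identical anesthesia, and keep belt speed and electrode placement consistent between walks. Then have a blinded analyst calculate each ewe's percentage change from Monday to Friday and compare the groups.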